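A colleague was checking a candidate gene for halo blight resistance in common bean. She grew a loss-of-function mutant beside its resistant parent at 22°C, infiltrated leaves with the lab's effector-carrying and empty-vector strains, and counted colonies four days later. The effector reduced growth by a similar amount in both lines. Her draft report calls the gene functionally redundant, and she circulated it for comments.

The controls are sound, but the conclusion reaches beyond the single temperature tested. Compensation can vanish within the ordinary growing range. In Col-0 Arabidopsis, losing RPS4 may make no visible difference against DC3000(avrRps4) at 22°C and yet abolish resistance at 24°C. The accession-specific gene SNC1 explains part of the cool-temperature rescue.

She should grow and inoculate both bean lines at 22°C and 24°C, monitoring temperature at the foliage and leaving light and humidity unchanged. For each line, she should take mean log10 counts and subtract the effector value from the empty-vector value. The amount by which the parent's protection exceeds the mutant's estimates the gene's unique contribution. If both remain well protected, she should go a little warmer, stopping short of where the parent loses resistance.

Laboratories differ on this effect even in Arabidopsis, and some backups tolerate warmth, so only her own repeated runs can show whether it applies to beans. Until then, the report should say that no requirement was detected in this cultivar at 22°C.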